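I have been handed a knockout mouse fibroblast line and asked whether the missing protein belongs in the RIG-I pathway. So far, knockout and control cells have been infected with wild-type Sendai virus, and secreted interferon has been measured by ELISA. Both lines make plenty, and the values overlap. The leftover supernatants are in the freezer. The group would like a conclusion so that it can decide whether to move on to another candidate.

I cannot call the protein dispensable yet. Wild-type Sendai exposes the loss of a core component such as MAVS, but it can induce strong, equal interferon when a partial contributor is missing. Viral antagonists may explain this, although the mechanism is unsettled. The evidence rests on TRAF6 in mouse fibroblasts, so I will have to check whether it applies here.

Changing the stimulus matters most. I will run wild-type Sendai beside established C- or V-deficient strains at the same dose and time. I will add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins. Transfected long poly I:C will test MDA5.

Meanwhile, I can thaw those supernatants and measure IL-6 with IFNα and IFNβ, then do likewise for every new stimulus. NF-κB can fail while interferon holds up, so I will judge them separately and confirm low IL-6 through NF-κB DNA binding or IκBα transcripts.

I will check IRF3 dimers, but they can look normal when interferon is reduced. For IRF7, I need a time course of non-α4 IFNα transcripts, with early samples and secreted protein, because the transcript difference can reverse by 24 hours. Resting fibroblasts have little IRF7, so I will express it equally in both lines to assess phosphorylation. Since stimulation degrades it, I will divide phospho-IRF7 at each time by total IRF7 at time zero.

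If a defect appears, I will restore the protein and test rescue with a stimulus that exposed it. I will also check whether the knockout controls viral replication less well.

Rescuable defects with several stimuli would support a contribution, with residual interferon suggesting a parallel route. Normal responses throughout would support dispensability in these cells, allowing for redundancy. Today I can report only that interferon was unchanged with this virus, dose and time, and that the role remains open.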